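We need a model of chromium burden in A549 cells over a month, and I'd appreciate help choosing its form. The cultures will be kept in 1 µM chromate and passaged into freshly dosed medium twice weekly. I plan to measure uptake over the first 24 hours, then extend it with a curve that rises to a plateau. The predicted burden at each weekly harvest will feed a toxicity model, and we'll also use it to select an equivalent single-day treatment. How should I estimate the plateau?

Measure the plateau in passaged cultures before fitting anything. Under your regimen, chromium at harvest is about a third of the 24-hour value by week one and remains there through week five. A curve rising from day one will overstate those burdens about threefold or more, making the toxicity per unit of chromium look too small.

Run the regimen for two weeks with weekly harvests, together with untreated cells and your 24-hour exposure. Convert each result to a concentration using chromium amount / (cell number × mean cell volume). Fit the weekly harvests with their own constant level, and keep day one as a separate value. That constant describes harvests, so add samples between feeds if the toxicity model needs a time integral.

For the equivalent single-day treatment, multiply 1 µM by the measured plateau divided by the 24-hour level. Something near 0.35 µM is a reasonable opening bet, to be refined by measuring uptake at 0.1, 0.2, 0.35, 0.5 and 1 µM and interpolating. Replace the rising curve, and give the toxicity model the measured plateau.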